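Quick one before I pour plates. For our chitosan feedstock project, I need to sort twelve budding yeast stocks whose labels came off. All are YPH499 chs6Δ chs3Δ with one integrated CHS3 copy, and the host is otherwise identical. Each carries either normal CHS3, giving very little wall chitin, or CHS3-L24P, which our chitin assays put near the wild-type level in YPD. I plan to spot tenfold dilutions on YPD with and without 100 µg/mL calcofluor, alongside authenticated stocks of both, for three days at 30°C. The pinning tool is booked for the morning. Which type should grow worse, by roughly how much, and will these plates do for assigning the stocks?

Calcofluor binds nascent chitin and disrupts wall assembly, so sensitivity generally rises with the amount of chitin that Chs3 deposits. Without Chs6, normal Chs3 is held inside the cell, leaving a chitin-poor, resistant wall. The L24P protein evidently bypasses that block, since the measured chitin is near the wild-type level. The mutant allele should therefore restore sensitivity.

The first possible objection is that bulk chitin might not predict behaviour on these plates. However, the measurements were made in YPD, the same base medium, and the contrast is large. The hosts are otherwise identical and each has one integrated copy, so plasmid loss, copy number and background differences offer no competing explanation.

The dose must also fall between the two tolerances. At 100 µg/mL, calcofluor ordinarily inhibits yeast with normal chitin strongly while sparing cells with little Chs3 activity. Dye can lose potency through precipitation or light exposure, but ordinary YPD is a suitable medium, and the authenticated pair would reveal a weak batch. Those references also set the actual size of the difference, which cannot be calculated exactly from chitin content.

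Unequal inocula or general slow growth would show on the dye-free plate, and a twofold pinning error is small against several tenfold steps. Occasional resistant colonies may arise in the densest sensitive spots, but these look quite different from even growth down a dilution series. Three days at 30°C is enough to see that distinction, and only two classes need separating.

The CHS3-L24P stocks should grow worse on calcofluor, probably by two to four tenfold dilution steps, while normal CHS3 stocks grow nearly as well as on plain YPD. The direction is highly likely, although the magnitude is an estimate. Pour the plates as planned and assign each stock to the authenticated reference it matches.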